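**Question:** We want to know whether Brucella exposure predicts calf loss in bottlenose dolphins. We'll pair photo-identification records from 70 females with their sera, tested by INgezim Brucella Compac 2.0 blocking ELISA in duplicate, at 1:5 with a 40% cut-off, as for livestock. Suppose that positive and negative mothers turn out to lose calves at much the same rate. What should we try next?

**Best answer:** Look at how the mothers get into their groups. You're sorting them by signal suppression, under a rule made for other animals. Suppression doesn't reveal its source, so an unfamiliar sample can cross the line without containing the target at all.

Concentrated dolphin serum does this, probably by obstructing the kit's antibody nonspecifically or through cross-reaction. At 1:5, expect nearly one unexposed female in four to join your "exposed" group. That makes the groups more alike, and could lead you to dismiss a real effect on calves.

Before recruiting more animals, retest at a final 1:20, using 5 µL serum and 95 µL diluent per well, and leave the cut-off at 40%. Better still, start there. Going only to 1:10 leaves several percent falsely positive, while 1:40 begins to miss infected dolphins. At 1:20 the false calls should disappear and the confirmed infections remain, though the evidence is thin for weak responses. Include known-negative and culture-confirmed dolphin sera to verify that, then regroup the mothers and repeat the analysis, reporting the dilution as provisional.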